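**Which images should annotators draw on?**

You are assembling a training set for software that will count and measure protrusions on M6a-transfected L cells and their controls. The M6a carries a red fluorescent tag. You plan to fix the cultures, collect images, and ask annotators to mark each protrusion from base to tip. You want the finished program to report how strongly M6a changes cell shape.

The usual choice is one membrane stain for every sample, often DiI-C18, but this dye shows M6a tubules incompletely in fixed cells. Annotators would stop where the dye stops, and the software could learn to omit induced protrusions while scoring well against those same annotations. Phalloidin also misses the distal parts in L cells. Filipin and cholera toxin B give faint labelling that often stops short of the tips.

**Change the annotation channel.** Have annotators draw on the M6a tag. Supply control images from a red-tagged membrane protein that does not generate tubules, with similar expression and surface delivery. Give everyone the same counting rule, such as a length above 5 µm.

**If the software needs a common stain,** pair the red constructs with NBD-C6-sphingomyelin. After 30–60 minutes in 4% paraformaldehyde, incubate with 5 µM dye in PBS at room temperature for 1–3 hours. It extends to the tubule ends, though it is not especially enriched in tubules. Its measurement accuracy remains an open question, so keep the tag as the reference. Save any anti-M6a antibody until the cells are fixed, as it may collapse live tubules.

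**Test the preparation before collecting in bulk.** Fixation strips or shortens protrusions in some cells, and no annotator can recover them from either channel. Capture the tag in about 5–10 live cells of each group, with exposures that show thin protrusions. Fix, stain if required, and capture those cells again. Have each channel annotated independently, and reject a stain that loses tagged protrusions or tips.

**Choose the training material.** Compare any drop in tag counts or lengths with the disagreement between repeat annotations and the normal change between live frames. If either group drops by more, train on rapid, low-light live images of both. If neither does, train on the fixed tag images.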